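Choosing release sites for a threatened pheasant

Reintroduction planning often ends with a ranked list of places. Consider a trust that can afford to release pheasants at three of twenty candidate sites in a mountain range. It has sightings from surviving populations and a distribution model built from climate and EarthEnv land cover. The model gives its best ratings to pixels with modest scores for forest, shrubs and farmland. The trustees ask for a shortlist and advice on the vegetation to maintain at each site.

Before ranking sites, establish what the model is rewarding. EarthEnv combines several classifications, and its values express both what covers the ground and how far the classifications agree. Modest scores in several classes can describe a real mixture or a hillside that is hard to map. If surviving birds occupy such hillsides, sorting by suitability may send new birds to places that share little with them except conflicting labels.

1. List the response direction for each important class. Declines across contrasting classes, with no increase anywhere, suggest that uncertainty is involved.

2. Build a certainty layer, C = max(p1, ..., pK), from each pixel's class scores. Use all land classes, whether or not they were predictors, and leave out open water.

3. Set this layer beside the suitability map and mark the twenty candidates. Compare C at sightings with C at background points, paying particular attention to cloudy ridges and broken terrain. Judge against the background, as there is no recognised cutoff. This comparison matters most, because it shows whether the leading candidates lie where the land cover is least certain.

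4. Where high suitability coincides with low C, label the ranking provisional and explain that it may reflect mosaics, inadequate class definitions or misclassification. Do not recommend opening the forest to create edges.

5. Survey those candidates and the occupied sites, or inspect independent imagery of finer resolution. A diversity index derived from EarthEnv is no substitute, since conflicting labels also inflate it.

6. Fit a climate-only model and another in which canopy structure or productivity replaces land cover. Compare suitable area, map overlap and AUC, and see which candidates remain near the top. Good AUC alone does not validate habitat. The substitutes are themselves unproven, and productivity may largely repeat climate information.

Low C does not disqualify a site. The birds may really use mosaics, and the size of this bias has not been established on the ground. It tells the trust where to look before releasing any birds.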